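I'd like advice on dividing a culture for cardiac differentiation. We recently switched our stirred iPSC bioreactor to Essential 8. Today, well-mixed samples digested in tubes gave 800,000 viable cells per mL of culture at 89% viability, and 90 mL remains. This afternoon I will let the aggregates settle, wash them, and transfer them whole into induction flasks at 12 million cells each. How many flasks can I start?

You have about 72 million viable cells, enough for six flasks with nothing spare. A medium switch can cause hidden losses when aggregates are stirred apart in enzyme, making the culture count overstate what you will collect. Your aggregates move intact, so that step never occurs and you can plan directly from today's count.

Wash, resuspend gently, and dispense six equal portions with a wide-bore pipette, mixing between portions because aggregates sink quickly. If 12 million is a strict minimum, start five flasks to allow for ordinary counting and transfer error.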